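What connects space dust with heat-sensitive cells? A spacecraft instrument classes ice grains as salty partly by a sodium peak, but sometimes starts recording too late to catch it. Most salty grains are recognisable anyway. Phosphate-rich ones probably aren't, and so seem scarcer.

Geneticists seeking why a cell line fails when warm often ignore completely inactivated genes, assuming that these would cause trouble at any temperature. Yet some genes are needed only in the heat. In both fields, a sensible criterion can erase one whole kind of true case.

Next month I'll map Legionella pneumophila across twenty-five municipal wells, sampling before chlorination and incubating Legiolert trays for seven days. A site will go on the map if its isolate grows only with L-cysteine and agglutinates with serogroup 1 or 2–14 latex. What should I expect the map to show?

I too have compulsory traits, so whatever lacks them will disappear while the remainder looks reassuringly consistent. My plates and latex match the sodium peak and the gene filter, and atypical strains match the overlooked grains and genes. The map may show too few sites, all with textbook isolates.

The resemblance is only logical, since it isn't known why some environmental L. pneumophila grow slowly and sparsely without cysteine, even when restreaked, and fail both latex reagents as well. I can't tell yet whether we have any. Typical colonies behaving that way will go on the map as presumptive. I'll test them by mip qPCR or duplicate MALDI-MS, needing one score above 2.00, and confirm the site if either identifies L. pneumophila.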